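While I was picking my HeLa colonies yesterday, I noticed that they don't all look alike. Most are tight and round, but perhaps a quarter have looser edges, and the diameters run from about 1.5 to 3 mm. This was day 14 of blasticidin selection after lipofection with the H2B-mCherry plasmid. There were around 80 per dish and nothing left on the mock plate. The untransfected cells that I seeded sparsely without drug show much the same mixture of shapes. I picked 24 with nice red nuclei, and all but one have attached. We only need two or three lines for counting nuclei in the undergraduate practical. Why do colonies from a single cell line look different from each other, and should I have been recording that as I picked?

What you saw is normal for HeLa, and you didn't need to record it. Your untransfected cells show the same mixture, so the variation was there before the plasmid or blasticidin, and the empty mock plate shows that selection worked.

HeLa is a mixed population whose cells differ in chromosome content and gene expression. A monolayer hides this, but each colony displays its founder's tendencies, so more adhesive cells make tight colonies and more motile ones make loose edges. Size also reflects growth rate and how soon the founder started dividing. Twice the diameter means roughly four times the cells, which is only two extra doublings in a fortnight.

Carry on with your 23, and choose on how they look now. For counting, you want nearly every nucleus red, with even brightness and a regular shape, in cells that grow well as a flat layer. Drop any that pile up or have many multinucleate cells or micronuclei. The looser ones may even suit you better, because separated nuclei are easier to count.

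Expand about six and freeze a few vials of each early. Grow them for two or three weeks without blasticidin, then counterstain with Hoechst and keep the two or three with the fewest nuclei lacking mCherry. Make that final choice on the teaching microscopes, which often give a dimmer image than research instruments.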